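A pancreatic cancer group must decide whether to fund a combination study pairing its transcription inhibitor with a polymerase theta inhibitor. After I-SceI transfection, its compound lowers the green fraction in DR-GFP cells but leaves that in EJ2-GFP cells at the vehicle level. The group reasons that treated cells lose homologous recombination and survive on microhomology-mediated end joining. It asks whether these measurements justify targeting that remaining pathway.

Green cells arise from nuclease-induced repair, R, and background, B, so G ≈ R + B. Between treatments, ΔG ≈ ΔR + ΔB. A flat signal therefore implies only ΔR ≈ −ΔB: the supposedly remaining pathway could already be inhibited.

Omitting I-SceI sets R to zero, so matched drug and vehicle wells without it measure ΔB in each line. If ΔB is negligible, the original reading holds. If background rises appreciably, uncertain additivity makes subtraction unreliable. Before funding the combination, remeasure with pre-cut, non-replicating plasmids, normalized to intact plasmids for each treatment, as supporting evidence about chromosomal repair.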